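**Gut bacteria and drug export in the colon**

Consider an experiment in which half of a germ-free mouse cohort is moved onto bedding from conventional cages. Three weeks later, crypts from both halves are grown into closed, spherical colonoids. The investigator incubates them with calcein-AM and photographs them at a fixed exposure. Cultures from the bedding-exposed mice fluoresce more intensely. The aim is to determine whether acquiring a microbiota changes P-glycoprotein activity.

Such photographs are compatible with increased, decreased or unchanged activity. Fluorescence reflects competition between esterases, which produce trapped calcein, and the transporter, which removes its precursor. Colonization can induce both, and a large enzyme increase may mask a modest transporter increase. Moreover, an apical-in sphere retains what it exports.

Because the esterase contribution is not firmly established, begin by examining enzyme and transporter expression in the cultures and initial hydrolysis rates in protein-matched lysates. These checks reveal confounding but cannot correct the images.

The decisive measurement uses monolayers on porous supports. Confirm their tightness and the apical location of P-glycoprotein, then measure flux of digoxin, which bypasses the activation step, in both directions with and without tariquidar. Calculate permeability as P = (dQ/dt)/(A × C₀), where dQ/dt is the linear transport rate, A is membrane area and C₀ is initial donor concentration. The efflux ratio, P(basolateral to apical)/P(apical to basolateral), should fall toward unity with inhibitor. Compare the inhibitable component using one value per animal, and reconcile it with apical transporter abundance before drawing conclusions.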